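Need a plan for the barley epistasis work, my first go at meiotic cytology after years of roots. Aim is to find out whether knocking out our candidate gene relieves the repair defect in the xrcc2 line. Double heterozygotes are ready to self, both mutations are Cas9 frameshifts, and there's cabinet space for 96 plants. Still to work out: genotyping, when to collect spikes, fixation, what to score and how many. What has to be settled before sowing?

Settle linkage and genotyping first. Unlinked genes give one double in 16, so germinate about 200, genotype seedlings by KASP or amplicon sequencing, and keep eight to ten each of wild type, both singles and doubles, plus heterozygotes for seed. Choose Cas9-free parents if possible. Linkage may require another generation.

Sow some wild type three weeks early for practice. Collect spikes still inside the sheath, around flag leaf emergence, at roughly 1 to 4 cm, covering both meiotic divisions. Stage one anther per floret in acetocarmine and fix the other two in fresh 3:1 ethanol and acetic acid. Immunostaining needs separate fresh or paraformaldehyde-fixed anthers.

Score blind about 50 cells from each of four plants per genotype, counting metaphase I bivalents and anaphase I fragments and bridges. Broken chromatids may look whole until sisters separate, so if your mutants reach anaphase II, judge repair on fragment counts in another 50 or so cells per genotype at anaphase II to early telophase II. Leave some tillers for seed set, remembering that fragmentation can improve without restoring fertility.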